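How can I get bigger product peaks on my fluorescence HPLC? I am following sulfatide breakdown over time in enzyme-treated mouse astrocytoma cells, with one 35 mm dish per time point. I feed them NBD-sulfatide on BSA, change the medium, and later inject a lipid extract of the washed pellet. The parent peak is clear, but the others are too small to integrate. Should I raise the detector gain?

You inject only the pellet, yet the fluorescent products mostly leave the cells. Recover them from each time point's chase medium on a C18 cartridge and inject that extract too.

Change the carrier as well. Sulfatide is negatively charged, so a cationic reagent can deliver it like DNA. Per dish, dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium for 6 hours before chasing. Expect roughly triple to quadruple the uptake, though the evidence is thin enough to warrant checking beside BSA.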